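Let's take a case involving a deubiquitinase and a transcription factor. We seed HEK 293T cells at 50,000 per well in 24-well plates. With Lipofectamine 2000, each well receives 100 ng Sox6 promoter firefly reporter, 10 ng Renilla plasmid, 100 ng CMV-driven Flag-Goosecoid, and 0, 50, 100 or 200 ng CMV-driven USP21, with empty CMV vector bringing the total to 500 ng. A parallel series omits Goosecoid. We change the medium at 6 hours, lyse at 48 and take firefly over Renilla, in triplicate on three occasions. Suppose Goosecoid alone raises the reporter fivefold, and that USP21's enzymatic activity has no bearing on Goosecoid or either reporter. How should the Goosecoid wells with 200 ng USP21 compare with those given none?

We might wonder whether the USP21 plasmid competes with the Goosecoid plasmid and lowers its expression. However, USP21 only replaces empty CMV vector, which falls from 290 to 90 ng, so total DNA and CMV promoter load stay essentially constant. Making USP21 protein adds some burden, but it would have to cut Goosecoid substantially to erode a fivefold response, which is unlikely at this ordinary dose. We also divide out general expression changes with Renilla, and the series without Goosecoid shows any baseline shift. We therefore expect about the same firefly-to-Renilla ratio with 200 ng USP21 as with none, both roughly fivefold above their matching wells without Goosecoid.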